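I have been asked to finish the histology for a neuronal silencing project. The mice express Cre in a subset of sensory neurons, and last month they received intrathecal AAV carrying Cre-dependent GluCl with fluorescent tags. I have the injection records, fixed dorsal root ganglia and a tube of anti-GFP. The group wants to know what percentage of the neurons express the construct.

Any staining will come from tags attached to a membrane channel, which may be too scarce to score even with antibodies. I would probably undercount, although by how much is unknown. I will therefore detect the tag's mRNA by amplified in situ hybridisation and costain for neurons. My cutoff will be the mean plus two standard deviations of neuronal intensity in identically processed negative-probe sections. Neurons above it, divided by all neurons scored, give the mRNA-positive fraction. I also need Cre-negative mice given the same virus, because uninjected tissue cannot show leak.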